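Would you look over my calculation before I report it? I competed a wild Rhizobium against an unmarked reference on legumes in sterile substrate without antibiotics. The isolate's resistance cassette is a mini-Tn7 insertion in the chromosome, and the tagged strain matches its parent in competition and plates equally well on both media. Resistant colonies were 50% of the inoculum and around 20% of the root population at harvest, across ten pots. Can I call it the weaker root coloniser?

Yes, provided the variation between pots supports it. A falling resistant share can mislead when the marker sits on a plasmid, since some wild rhizobia shed even par-stabilised vectors and are then counted as their competitor. Your cassette is in the chromosome and is inherited with it, so there is no plasmid retention to measure or correct for. Your comparison with the parent also addresses the cost of the tag.

Use the ordinary calculation. For each pot, take the reference count as total minus resistant colonies, after allowing for dilution. With p as the resistant share at harvest and p₀ as the share in the inoculum, the competitive index is [p/(1−p)]/[p₀/(1−p₀)]. Your rounded figures give (0.2/0.8)/(0.5/0.5) = 0.25, a fourfold disadvantage.

Treat pots as the replicates. Average their log indices, calculate a 95% confidence interval and transform back. If the interval lies below one, report that the isolate colonises roots less competitively than the reference under these conditions. Keep the claim to root colonisation, since success in occupying nodules can differ.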